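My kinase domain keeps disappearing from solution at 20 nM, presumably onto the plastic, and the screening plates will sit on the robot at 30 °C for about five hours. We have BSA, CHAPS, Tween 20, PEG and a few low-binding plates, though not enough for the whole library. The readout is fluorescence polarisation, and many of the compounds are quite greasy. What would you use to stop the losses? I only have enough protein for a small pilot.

I'd use 0.01% Tween 20 in every buffer the kinase meets, including intermediate dilutions, with ordinary black plates. It usually stops adsorption and also discourages compound aggregation. Avoid BSA, which binds greasy compounds and often the tracer, hiding hits and raising background polarisation.

For the pilot, compare no additive, 0.005% and 0.01% Tween, and 1 mM CHAPS in ordinary plates, plus Tween in a low-binding plate. Triplicates at 20 µL need only about 6 pmol of kinase, plus dead volume. Include tracer-only wells for each condition, since micelles can bind tracer, and use your screening DMSO concentration. Seal, hold at 30 °C and read at zero, one, three and five hours, watching total intensity as well as polarisation. Choose the lowest detergent level that holds the window, then confirm that a known greasy inhibitor keeps its potency.

If Tween disturbs the tracer or inhibitor, use CHAPS, which is well below its micelle concentration at 1 mM. PEG at 0.1% is a weaker fallback. If the signal fades even with Tween in the low-binding plate, suspect unfolding or oxidation, and try 5% glycerol with 1 mM DTT, or stagger the kinase additions. Mild detergents can themselves make some proteins unfold at lower temperatures. That varies with the protein and is less likely at these low levels, but check by comparing the fade with and without detergent in a low-binding plate.

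Keep the working stock cold, prime the dispenser tubing with detergent buffer, and save the low-binding plates for dilutions and hit confirmation.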